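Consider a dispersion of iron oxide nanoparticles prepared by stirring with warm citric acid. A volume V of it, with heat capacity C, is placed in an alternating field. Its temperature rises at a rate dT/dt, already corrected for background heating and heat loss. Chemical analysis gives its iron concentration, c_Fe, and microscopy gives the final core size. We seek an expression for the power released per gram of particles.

A hasty division by the oxide mass c_Fe × V/0.70 can understate the answer about twofold. The acid etches cores into complexes and tiny paramagnetic fragments, which contain iron but release negligible heat.

Let c be the magnetic oxide concentration and x the concentration of inactive iron. Since the oxide is about 70% iron,

c_Fe = 0.70c + x.

Two unknowns require a second measurement. In a frozen aliquot of volume v, strong fields saturate the cores, while the inactive iron responds approximately linearly. With water and holder contributions removed,

m(H) = σcv + kH,

where σ is the cores' specific magnetization and k is the paramagnetic slope. Fitting this line at high fields, up to about 5 T, gives the intercept m₀ = σcv. Hence c = m₀/(σv).

Only the cores heat appreciably, so

specific loss power = C(dT/dt)/(cV) = C(dT/dt)σv/(m₀V).

SI inputs yield W/kg, so divide by 1,000 for W/g. The result scales with σ, which must suit bare cores of the observed size. Finally, the assay supplies a test: without citrate, 0.70c/c_Fe should approach one.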